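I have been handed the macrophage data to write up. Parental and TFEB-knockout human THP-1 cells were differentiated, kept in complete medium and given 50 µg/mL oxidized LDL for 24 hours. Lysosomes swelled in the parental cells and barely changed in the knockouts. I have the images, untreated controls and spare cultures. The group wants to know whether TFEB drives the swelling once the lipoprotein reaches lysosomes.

A quick write-up would call the knockouts protected when they may simply have swallowed less. Even in full medium, fibroblasts lacking TFEB and TFE3 can accumulate less dextran and gain no detectable cholesterol from liposomes. Findings differ between labs, so I must test our macrophages directly.

I will first give both lines labeled oxidized LDL across several doses and times, going higher for the knockout. After washing, load is treated signal minus vehicle signal, each per milligram of protein. Early samples will limit the influence of degradation, and imaging will confirm arrival in lysosomes. A dextran pulse is useful alongside, but neither it nor scavenger receptor levels can replace measuring the cargo.

Then I will pick concentrations giving equal loads, check toxicity and repeat the experiment, measuring load again and keeping the original dose for comparison. If swelling follows one curve against load, delivery probably explains the difference. Separate curves would support a later role for TFEB. If loads never overlap, I will report the question as open.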